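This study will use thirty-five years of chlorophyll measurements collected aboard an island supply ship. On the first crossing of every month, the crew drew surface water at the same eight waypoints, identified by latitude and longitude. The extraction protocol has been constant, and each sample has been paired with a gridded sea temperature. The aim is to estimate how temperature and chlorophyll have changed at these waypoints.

Records from working ships can misstate warming when routes wander into colder or warmer water over the decades. Here the waypoints and monthly schedule never changed, so that mechanism is absent and conventional regression is appropriate.

We will fit response = waypoint effect + month effect + b × year + error, once for temperature and once for log chlorophyll. Confidence intervals will allow for correlation within crossings and between successive months. Each slope will be reported per decade and interpreted directly as change at the eight waypoints.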